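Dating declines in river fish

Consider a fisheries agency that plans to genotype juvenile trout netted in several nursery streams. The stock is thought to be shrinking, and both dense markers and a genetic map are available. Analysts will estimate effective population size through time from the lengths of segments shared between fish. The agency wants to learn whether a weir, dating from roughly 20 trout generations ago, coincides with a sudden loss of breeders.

A trough at the expected date is weak evidence, because the estimator IBDNe can draw one from a smooth history. In simulations of declining Plasmodium falciparum, segments inherited from ancestors fewer than 1.5 generations back are partly responsible for such a trough near generation 20. Excluding them removes much of it. Lifting the length threshold to 4 cM leaves these long segments untouched.

Nursery samples may contain siblings, but the benefit cannot be assumed for trout, and outcomes vary among laboratories. Analysts should therefore simulate a gradual decline with their own netting scheme, markers and recombination rate. Using the saved genealogies, they exclude true segments below 1.5 generations in age, along with calls overlapping them in the same pair. They then compare curves from true and called segments, before and after exclusion.

A reduced trough makes kinship a possible explanation in the river. A trough left only in calls suggests detection errors, while one left in true segments suggests the estimator or sampling.

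Segments in wild fish have no known ages. The agency should publish the long-term trend and claim a sudden loss only with separate evidence, such as spawning counts.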